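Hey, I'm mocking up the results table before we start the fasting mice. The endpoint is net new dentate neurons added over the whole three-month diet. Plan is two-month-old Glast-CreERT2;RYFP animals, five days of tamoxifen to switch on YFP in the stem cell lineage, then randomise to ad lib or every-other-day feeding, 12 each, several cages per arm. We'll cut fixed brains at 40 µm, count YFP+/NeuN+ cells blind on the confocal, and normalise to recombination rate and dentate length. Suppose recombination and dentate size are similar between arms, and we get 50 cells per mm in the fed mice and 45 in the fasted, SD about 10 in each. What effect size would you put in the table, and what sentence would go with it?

Your method needs stem cells that express Glast, a permanent inherited label, and enough time for progeny to acquire NeuN. Young adult mouse dentate followed for three months meets those conditions, and similar recombination and dentate size make the counts per millimetre comparable.

I did consider whether pooling three months of neurons could hide a late increase that a pulse label would detect. It could: as a rough example, a 30% rise in a cohort contributing a fifth of the total adds only 6%. But your endpoint is net addition over the whole diet, so that pooling is what you want. The very youngest cells won't yet express NeuN, but the same cutoff applies in both arms.

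The difference is −5 cells per mm, with a standard error of 10 × √(2/12), or about 4.1.

I'd enter −5 cells per mm (95% CI −13.5 to +3.5), equivalent to −10%, with Cohen's d of −0.5. Your sentence could read: "Net addition of labelled dentate neurons over three months did not differ detectably between fasted and fed mice (45 ± 10 versus 50 ± 10 cells per mm, mean ± SD, n = 12 each, p ≈ 0.23), with the data compatible with roughly a 27% decrease to a 7% increase."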